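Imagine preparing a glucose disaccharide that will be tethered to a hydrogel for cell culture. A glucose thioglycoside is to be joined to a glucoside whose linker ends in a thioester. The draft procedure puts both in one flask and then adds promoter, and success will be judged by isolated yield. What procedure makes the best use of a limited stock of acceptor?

Yield requires donor activation followed by capture. Only activation needs the thiophilic promoter, so the acceptor can arrive afterward, provided the activated donor lasts. That order can matter, since premixing gives little product with a thioester-linked N-acetylglucosamine acceptor.

To learn whether your glucoside is affected, treat a few milligrams with promoter alone, quench, and check TLC and mass. If it is unchanged, choose between small trials of both orders. Otherwise, first try consuming the donor with p-toluenesulfenyl chloride (one equivalent) and AgOTf (three equivalents) at −78 °C, and then adding the acceptor.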